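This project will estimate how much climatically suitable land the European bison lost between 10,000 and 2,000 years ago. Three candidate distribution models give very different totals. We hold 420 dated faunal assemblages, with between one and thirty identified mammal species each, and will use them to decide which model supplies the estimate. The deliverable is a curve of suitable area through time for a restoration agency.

The curve depends on the model chosen, so selection will rest on a ranking that holds across site richness cutoffs. We will not assume that the richest assemblages give better discrimination. If they cluster in predicted-suitable areas even when bison are missing, excluding poor sites strips out true negatives. Specificity, the true skill statistic (TSS) and AUC can then decline as sensitivity and precision increase. Because support for this expectation is narrow, we will compare the proportions of rich and poor sites predicted suitable, within presences and within absences.

Thresholds will be fixed on modern data, and records assigned to every time slice their dates overlap. We will score all assemblages, then raise minimum richness by single species to eight, stopping earlier if either class becomes scarce. Counts and prevalence will accompany each step.

Models will be ranked within cutoffs, chiefly on sensitivity, F2 and Sørensen, since absences remain uncertain. Modern fit, fossil TSS and AUC, and a presence-everywhere baseline will guard against overprediction, which would inflate the area. A decline in AUC across cutoffs will not itself disqualify a model. If the ranking changes, the agency will receive each contender's curve.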